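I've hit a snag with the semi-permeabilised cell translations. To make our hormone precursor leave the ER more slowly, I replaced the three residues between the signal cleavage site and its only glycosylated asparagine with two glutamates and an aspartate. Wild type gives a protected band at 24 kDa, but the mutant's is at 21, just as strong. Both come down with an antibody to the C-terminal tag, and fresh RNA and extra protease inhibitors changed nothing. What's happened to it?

It has most likely lost its glycan. One N-linked chain adds about 3 kDa, and an equally strong protected band with its C-terminal tag argues against failed import or degradation. Three acidic residues between the cleavage site and the asparagine can prevent glycosylation even when the sequon is intact and the signal peptide is cut normally. Not every acidic mutant loses its glycan, so check yours.

Digest both products with Endo H and run them beside untreated samples on a 15% or Tricine gel.

- If wild type drops to 21 kDa and the mutant stays put, the glycan is missing.
- If the mutant stays put but sits slightly below digested wild type, the charges may be altering mobility or cleavage may also have moved, which mass spectrometry would settle.
- If both drop, the mutant is glycosylated but shorter or migrating oddly, so resequence it.

Include a protease plus Triton lane to confirm that the protection depends on membranes.

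To keep the acidic patch and the glycan, try inserting a neutral spacer followed by the three original residues, putting the asparagine 15 to 20 residues from the cleavage site. Make a matching wild type. If the hormone won't tolerate that, restore the original junction and move the patch elsewhere, though it may no longer slow export there.

Before measuring ER exit with the current mutant, add an Asn-to-Gln control, because losing the glycan can itself change folding and export. If that control exits normally, compare it with the acidic mutant carrying the same Gln change, so that only the patch differs.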